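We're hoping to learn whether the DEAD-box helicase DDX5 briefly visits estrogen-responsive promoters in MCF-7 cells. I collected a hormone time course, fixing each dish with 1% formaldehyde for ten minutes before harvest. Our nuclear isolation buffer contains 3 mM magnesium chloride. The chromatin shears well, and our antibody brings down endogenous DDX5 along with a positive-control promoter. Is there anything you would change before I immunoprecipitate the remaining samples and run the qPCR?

I would proceed unchanged. Magnesium becomes a concern in native immunoprecipitations, where a helicase can keep hydrolyzing ATP and let go of its partners after lysis. You fixed the cells before harvesting, so the captured contacts are already held by crosslinks, and screening chelator and nucleotide conditions is unnecessary. Use equal amounts of chromatin, save an input aliquot, and include an IgG control. After washing, reverse the crosslinks and purify the DNA. Express each promoter as percent input and compare it with an unbound region across replicate time courses.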